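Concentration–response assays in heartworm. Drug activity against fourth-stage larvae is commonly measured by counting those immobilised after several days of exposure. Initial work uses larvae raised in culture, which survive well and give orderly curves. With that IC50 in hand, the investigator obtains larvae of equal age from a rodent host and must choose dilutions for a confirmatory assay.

The reference IC50 comes from larvae that grew outside a host. Such larvae remain active but develop poorly, and their frailty probably exaggerates drug potency. Doses centred on their IC50 may therefore miss the host-reared curve altogether. With moxidectin, expect a move from below one micromolar to tens of micromolar.

Carry the dilutions two to three logs above the cultured value, within solubility limits, aiming for at least 100 µM moxidectin. Because supporting data are sparse, verify the gap by assaying both kinds of larvae together.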